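A virologist would naturally assume that a drug present throughout infection does at least as much as one added halfway. Yet ammonium chloride, which neutralises acidic cell compartments, can leave final yield normal when given continuously and slash it when added during rapid replication. Cells possibly compensate, though the sudden pH shift might itself do the damage.

My other reading concerns social stress tests. Repeated weeks later, a test can stop making people brood, although their hearts still race. Lost novelty may be responsible. In both cases, a fresh challenge does something that a familiar one fails to do.

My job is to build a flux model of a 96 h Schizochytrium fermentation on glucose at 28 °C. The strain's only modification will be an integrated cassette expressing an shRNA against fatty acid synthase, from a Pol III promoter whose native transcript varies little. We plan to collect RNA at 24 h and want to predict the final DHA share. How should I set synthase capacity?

I have a measurement of young treatment and a prediction about old treatment. Since effects tend to wear down with exposure, equating them is optimistic. Continuous hairpin expression corresponds to the ever-present drug, and the promoter's steadiness, like the racing heart, cannot certify the outcome I care about. A fixed capacity would exaggerate late repression and probably the DHA gain.

The resemblance gives me no mechanism or size. Those are matters particular to Schizochytrium, where knockdown fades within a run, possibly for want of an RNA-dependent RNA polymerase to amplify it. Adding that enzyme improves 96 h knockdown by about 20%, an indirect guide to the loss.

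I'll let capacity recover over time, setting final knockdown 20 points below the early value and labelling it an estimate. Then I'll try losses of 5 to 35 points. If the conclusion changes across that range, I'll request a 96 h RNA sample.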